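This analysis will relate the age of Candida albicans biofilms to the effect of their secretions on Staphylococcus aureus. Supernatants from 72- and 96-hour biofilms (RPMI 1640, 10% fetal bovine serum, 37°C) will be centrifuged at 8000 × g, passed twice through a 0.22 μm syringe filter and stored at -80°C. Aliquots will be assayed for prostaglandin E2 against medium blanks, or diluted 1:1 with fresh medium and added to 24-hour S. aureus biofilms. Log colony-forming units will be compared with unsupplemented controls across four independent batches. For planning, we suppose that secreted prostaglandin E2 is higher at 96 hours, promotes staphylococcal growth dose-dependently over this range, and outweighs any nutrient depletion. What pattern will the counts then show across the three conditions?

The prediction depends on whether the difference in secreted prostaglandin E2 survives processing, and whether anything else capable of changing the counts travels with it.

Carryover of living Candida would matter because the fungus could regrow and give staphylococci a hyphal scaffold. However, yeast cells are several micrometres across, and even hyphae are many times wider than a 0.22 μm pore. Centrifugation removes most cells first, so appreciable carryover would require filtration to fail on both passes. This is very unlikely, and plating a little filtrate would confirm sterility.

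Filters and tubes can also adsorb lipids, while storage can degrade them. To erase the ranking, these steps would have to remove nearly all the prostaglandin or take substantially more from the older sample. Prostaglandin E2 is fairly polar and ionised at culture pH, serum protein competes for binding surfaces, and storage at -80°C preserves it well. Both supernatants receive the same handling and are assayed afterwards, so the measurements already reflect any loss. The 1:1 dilution halves both secreted contributions without changing their order.

The medium is not inert either, since serum can supply prostaglandin and immunoassay background as well as nutrients. With a common serum lot, every condition has the same nominal serum content, and the medium blanks account for its assay signal. Spent medium will be poorer, particularly at 96 hours, but half is replaced with fresh medium, and the remaining disadvantage is assumed to be outweighed by the prostaglandin effect.

Under the stated assumptions, S. aureus counts will be highest with 96-hour supernatant, intermediate with 72-hour supernatant and lowest in unsupplemented controls. The assumptions fix the order but not the spacing, and the gaps may look modest on a logarithmic scale, where a doubling adds only 0.3 log units.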